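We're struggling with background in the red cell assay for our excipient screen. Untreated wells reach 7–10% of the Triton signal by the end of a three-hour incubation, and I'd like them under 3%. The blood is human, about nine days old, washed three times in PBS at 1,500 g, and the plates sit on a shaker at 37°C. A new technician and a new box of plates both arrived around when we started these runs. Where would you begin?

I'd begin with the shaker. Three hours of agitation can damage red cells, especially stored ones in plain PBS. Try a sealed, static plate, mixed gently at the start. If you need to keep cells suspended, use the slowest speed that does it.

Blood age is my next suspect. Use blood less than two or three days old if you can, wash at 500 to 800 g for five minutes until the supernatant is clear, and prepare the suspension just before use. Adding 5 to 10 mM glucose can help the cells through the incubation.

Then consider handling and plates. Vortexing, forceful pipetting and touching the pellet during transfer all raise background, so watch one run, use wide-bore tips for cells, and take only about half the supernatant. Confirm that the PBS is 1x, around 280 to 300 mOsm/kg, and that the new plates are untreated polypropylene or whatever worked before, since high-binding or culture-treated surfaces can be harder on cells.

Protein-free PBS may itself contribute, since washed cells can lyse in plates without albumin to protect them. Try a few wells with bovine serum albumin (BSA), starting around 0.1%. If it helps and you add it to every well, also test your excipients without it, because albumin can bind them and hide real lysis.

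One afternoon should separate these. Run fresh and nine-day blood, shaken and static, sampling at zero, one and three hours, with Triton controls for each blood. Include the BSA wells and some low-binding tubes or old plates, and have a second person duplicate one condition. A high reading at time zero points to washing, handling or cell carryover, while a rise over time points to the blood, agitation, buffer or plastic. Respin a few high supernatants too, because a falling reading means you transferred cells.

If fresh, static cells still exceed 3%, replace the PBS and try another donor. You can also shorten the incubation to one hour, provided a known hemolytic excipient still gives a clear response.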